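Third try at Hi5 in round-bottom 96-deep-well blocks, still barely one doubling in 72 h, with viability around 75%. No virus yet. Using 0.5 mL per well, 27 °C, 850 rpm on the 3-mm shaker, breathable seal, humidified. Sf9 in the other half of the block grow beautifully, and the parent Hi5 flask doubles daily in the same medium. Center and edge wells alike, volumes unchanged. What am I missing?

My best bet is that 850 rpm is too slow, and the Hi5 are settling and clumping. They are larger and stickier than Sf9, so mixing that just keeps Sf9 suspended can leave Hi5 piled in the bottom, short of oxygen. In 2-mL round wells on a 3-mm orbit, they need about 1,200 rpm, though square wells may differ. Your controls argue against medium, temperature and evaporation.

Look under the block immediately after stopping the shaker, then compare samples from the top and bottom of a few wells under the microscope.

- A pellet or large aggregates point to poor suspension. Go to 1,200 rpm, checking that the sediment disappears and the seal stays dry. If clumps persist, reduce the volume to 0.3 to 0.4 mL, or try heparin at about 10 U/mL or dextran sulfate at 25 µg/mL. Both additives can interfere with transfection and infection, so test that before adopting them.
- Evenly suspended cells with debris and an early fall in viability suggest shear, which is unlikely at this speed. Try an extra 0.1% Pluronic F-68, since slowing down invites settling.
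- Good growth for a day followed by a stall suggests oxygen or nutrient limitation, since Hi5 are more demanding per cell. Reduce the fill and seed no higher than 0.5 million/mL.
- A lag with initially good viability suggests seeding too thinly, especially below about 0.3 million/mL. Raise the density or include 20% conditioned medium.

For the next attempt, run at 1,200 rpm and cross 0.3 and 0.5 mL with 0.5 and 1 million cells/mL, with and without extra Pluronic, in triplicate. Use mid-log cells, seed a flask from the same suspension, and count separate wells at 24, 48 and 72 hours. Resuspend each well just before sampling, because Hi5 settle quickly enough to distort counts.

If none of that restores daily doubling, move the Hi5 to 24-deep-well blocks with 2 to 3 mL at about 250 rpm on a 25-mm orbit, which is usually more forgiving. If you need 96 wells, screen in Sf9 and confirm the hits in Hi5. Use 1,200 rpm for the Sf9 too, including virus amplification, because they swell once infected and can settle at a speed that suits them now.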